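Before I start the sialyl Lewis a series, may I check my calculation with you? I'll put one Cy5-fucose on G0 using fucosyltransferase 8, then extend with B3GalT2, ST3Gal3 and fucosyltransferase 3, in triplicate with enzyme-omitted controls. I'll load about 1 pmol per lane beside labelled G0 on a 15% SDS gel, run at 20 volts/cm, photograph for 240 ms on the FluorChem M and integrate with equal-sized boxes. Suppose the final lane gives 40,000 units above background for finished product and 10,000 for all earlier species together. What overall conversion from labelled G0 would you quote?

The calculation divides product signal by total signal in the same lane, so loading differences cancel. It gives a molar fraction provided that every species is equally bright. If the result proved wrong despite clean enzyme-omitted controls, that assumption would be the place to look, since those controls mainly establish band positions.

Self-quenching or detector saturation could suppress the strongest band. However, each glycan carries one Cy5, and 1 pmol in a band of roughly a few microlitres is below micromolar, far too dilute for appreciable quenching between molecules. Sugars added to the antennae should scarcely affect a dye on the core. Saturation depends on peak pixels and cannot be read from integrated totals, but it is readily visible in the imaging software, and nothing here suggests it. Even losing a fifth of the product signal would only mean that the true conversion was 83% instead of 80%.

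An error in the other direction could arise if fucosyltransferase 3 transferred leftover Cy5-fucose from the first step. Two dyes on every product molecule would make the true conversion 67%. That would require the labelled donor to supply a large share of the final fucosylation. With labelled G0 cleaned up as usual, or ordinary GDP-fucose supplied in large excess, the contribution should be negligible.

The figure to quote is therefore 40,000 divided by 50,000, or about 80% overall conversion from labelled G0 to finished product. It covers the three extension steps together, and does not include the efficiency of the initial labelling or physical recovery of material.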